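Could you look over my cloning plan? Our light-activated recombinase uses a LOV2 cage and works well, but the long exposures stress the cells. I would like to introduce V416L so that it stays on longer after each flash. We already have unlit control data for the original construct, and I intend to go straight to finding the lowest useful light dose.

Collect new unlit controls first, and expect higher background. Slowing recovery, like speeding it, often damages a fusion's switch, and unwanted excision accumulates throughout growth. You could mistake that for improved light sensitivity.

Make several slow variants and grow each alongside the original, lit and unlit, for equal times at one temperature. Drop those that leak or fail to respond. Compare the remainder under spaced pulses, since their active lifetime may change much less than isolated LOV2 suggests. Findings vary between labs, so let this comparison decide for your construct.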